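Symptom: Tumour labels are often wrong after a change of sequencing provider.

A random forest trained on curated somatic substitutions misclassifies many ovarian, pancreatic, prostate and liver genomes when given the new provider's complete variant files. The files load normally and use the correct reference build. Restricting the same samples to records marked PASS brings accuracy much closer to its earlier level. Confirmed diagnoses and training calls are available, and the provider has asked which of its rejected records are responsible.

Find out whether one kind of false substitution is inflated across all four cancers, and test its removal alone. Plot the 96 trinucleotide classes for rejected, PASS and training calls within each cancer type, then rank them by their excess in the rejected records. Read the reference around the leading classes, watching particularly for runs of a single base. Keep some tumours out of this search for later confirmation.

It is easy to dismiss rejected records as miscellaneous noise, in which case no single removal would help much. Yet one recurring artefact can be responsible for something like four-fifths of the accuracy gap. The likely explanation is that it shifts samples in the same direction, displaces real signal in normalised inputs, and distorts regional counts as well as the spectrum.

Test your suspects as follows.

1. With the forest unchanged, record accuracy for complete files and PASS files from the same tumours. Average repeated runs if mutations are sampled.

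2. For each suspect, make a copy of the complete files lacking only that artefact. Identify it by class together with filter flags or repeat context, so that real mutations survive.

3. Score each copy and calculate (copy accuracy − complete-file accuracy) / (PASS accuracy − complete-file accuracy). This is the share of the gap recovered.

4. Verify the strongest suspect in the tumours you set aside. As a control, drop an equal number of rejected records from other classes.

5. If no suspect stands out, remove them cumulatively and follow the recovery.

Send the provider the class, its context and your measured share. The rough figure above has little independent support and may not apply to exomes, different platforms or broad contamination by germline variants.

Use fully filtered calls in production, because the other failures still cost some accuracy. Replacing the forest with a neural network is not a dependable cure. If PASS accuracy remains low, examine caller differences and cohort biology separately.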